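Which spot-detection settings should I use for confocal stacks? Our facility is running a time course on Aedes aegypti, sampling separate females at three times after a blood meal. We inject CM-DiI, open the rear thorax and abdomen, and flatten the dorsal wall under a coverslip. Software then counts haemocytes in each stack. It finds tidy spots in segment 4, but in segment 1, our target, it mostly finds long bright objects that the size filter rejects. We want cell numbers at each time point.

Those long objects lie right beside the opened thorax, so they are probably torn flight muscle fibres. Once damaged, the fibres pick up CM-DiI and drown out neighbouring haemocytes. Your filter then discards any cells merged with them. Optical sectioning and new thresholds cannot be trusted to separate touching structures that carry the same dye.

Change the specimen before tuning the software. Chill each labelled female and mount her whole, with her back facing the objective and her wings out of the way. Support any coverslip on spacers so that it cannot crush the thorax. Collect the stack promptly through the dorsal cuticle, using identical segment boundaries every time, and leave all cutting until imaging is finished.

For a subset, acquire a second stack after dissection and subtract its count from the first. Look also for fibres that have lit up in between. This measures the loss on your instrument.

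Imaging through cuticle can miss cells that lie deep or under pigment, so check visibility at every time point and use whole animals throughout.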